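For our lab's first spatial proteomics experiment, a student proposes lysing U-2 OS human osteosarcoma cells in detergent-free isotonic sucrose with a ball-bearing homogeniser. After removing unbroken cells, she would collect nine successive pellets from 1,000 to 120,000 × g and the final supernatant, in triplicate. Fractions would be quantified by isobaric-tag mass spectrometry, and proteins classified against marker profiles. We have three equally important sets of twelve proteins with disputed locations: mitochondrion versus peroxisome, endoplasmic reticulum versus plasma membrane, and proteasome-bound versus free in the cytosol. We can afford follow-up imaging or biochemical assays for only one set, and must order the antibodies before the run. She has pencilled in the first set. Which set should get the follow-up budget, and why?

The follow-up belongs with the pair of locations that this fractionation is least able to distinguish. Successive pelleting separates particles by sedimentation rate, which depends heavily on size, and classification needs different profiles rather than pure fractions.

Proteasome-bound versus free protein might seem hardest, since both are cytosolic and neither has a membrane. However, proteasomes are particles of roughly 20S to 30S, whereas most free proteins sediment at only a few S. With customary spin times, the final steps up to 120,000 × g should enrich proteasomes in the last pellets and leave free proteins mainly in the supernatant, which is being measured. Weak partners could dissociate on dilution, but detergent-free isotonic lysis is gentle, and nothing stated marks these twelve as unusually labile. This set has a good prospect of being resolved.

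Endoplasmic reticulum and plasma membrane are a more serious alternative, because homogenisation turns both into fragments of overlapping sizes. The question is whether anything remains for pelleting to sort them by. They differ somewhat in density, but sedimentation rate scales with diameter squared, so a broad spread of fragment sizes will tend to swamp that difference. Both should smear across the same intermediate pellets, and triplicates cannot pull apart profiles that are truly alike.

Mitochondria and peroxisomes, in contrast, largely survive gentle lysis as discrete particles. Their sizes overlap, but mitochondria are larger on average, and twice the diameter gives about four times the sedimentation rate. They would contaminate each other in one crude pellet, yet across nine steps mitochondria should peak earlier than peroxisomes. That shift is all the classifier needs.

Endoplasmic reticulum versus plasma membrane is therefore the set likeliest to remain unresolved. It also suits imaging, since an internal network looks quite different from surface staining in flat U-2 OS cells. The student should change her pencilled choice and order antibodies for that set.

This is an expectation, as fractionation results are mixed between laboratories and may not hold with her lysis and spins. Before accepting the mitochondrial and peroxisomal assignments, she should check that the two marker sets have distinct profiles in each replicate.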